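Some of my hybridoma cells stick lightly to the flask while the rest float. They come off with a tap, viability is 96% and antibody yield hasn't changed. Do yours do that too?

That's normal for hybridomas. Many grow as a mixture of floating and loosely attached cells, as their myeloma fusion partners do, and the proportion shifts with cell density, serum lot and flask surface. With 96% viability and a steady antibody yield, there's nothing to fix.

When you passage, count or freeze them, tap the flask or pipette medium gently over the growth surface, then pool the released cells with the floaters. That keeps your counts accurate and avoids gradually selecting for one fraction. You don't need trypsin or a scraper. Carry on with your usual splits, which for most lines means every two or three days to stay between about 100,000 and one million cells per mL.

If the sticking is inconvenient, untreated suspension flasks usually reduce it. It can be handy, though: after harvesting the floaters, add fresh medium to the old flask and the attached cells will generally grow back as a short-term backup.

The change worth acting on would be a sustained fall in antibody yield at the same cell density, which can mean nonproducers are taking over. In that case, thaw an early vial or reclone by limiting dilution.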